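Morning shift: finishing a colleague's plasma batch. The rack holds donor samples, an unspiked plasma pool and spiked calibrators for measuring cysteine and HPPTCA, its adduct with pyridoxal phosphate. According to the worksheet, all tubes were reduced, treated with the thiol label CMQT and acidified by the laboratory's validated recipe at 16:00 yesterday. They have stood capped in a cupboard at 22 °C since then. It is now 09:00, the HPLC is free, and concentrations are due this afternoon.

An HPPTCA peak reflects concentration reliably once its labelling has finished, which takes about five hours at room temperature after acid is added. Acid probably opens the adduct's ring so that remaining CMQT can capture the sulfur, although this mechanism is inferred. Freshly acidified samples therefore read low even when cysteine looks normal. This rack has had seventeen hours, so run it in the ordinary way.

1. Match the tubes to the worksheet, since samples and calibrators must share one preparation. The recipe is 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine for 15 minutes, then 10 µL of 0.1 M CMQT for five minutes, then 10 µL of 3 M perchloric acid.
2. Spin at 12,000 × g for ten minutes at 4 °C to keep protein off the column. Brief cooling does no harm now that the reaction is complete.
3. Load the supernatants at room temperature in the usual order. The finished derivative lasts at least 48 hours, so position in today's queue will not bias it.
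4. Run the C18 column with 0.1 M trichloroacetic acid at pH 1.7 and 11–40% acetonitrile over eight minutes, recording at 355 nm. These conditions bring HPPTCA out ahead of the aminothiols.
5. Plot HPPTCA peak height against added concentration for the 1–100 µM calibrators. Subtract the unspiked pool's height first, because the pool contributes its own signal. Divide each donor's peak height by the slope, and read cysteine from its own curve.
6. Check accuracy by calculating percentage recovery as 100 × (spiked result − unspiked result) / added concentration.
7. Release the results if the routine controls pass. The batch needs neither further incubation nor fresh preparation.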